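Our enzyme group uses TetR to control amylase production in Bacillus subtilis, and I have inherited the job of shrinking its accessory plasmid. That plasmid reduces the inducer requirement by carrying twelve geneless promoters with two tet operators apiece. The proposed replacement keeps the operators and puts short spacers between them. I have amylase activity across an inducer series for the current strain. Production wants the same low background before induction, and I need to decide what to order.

Most people would order twenty-four operators and expect nothing to change. I would expect that to risk more amylase before induction. In E. coli, operators freed from promoters soak up TetR better, even when those promoters had no gene to transcribe. The consequences are higher background, a smaller induction ratio and switching at lower doses.

That ranking rests on narrow evidence, so in Bacillus it is only my starting guess. I need both formats measured in our host.

I will order 6, 12 and 24 operators in each format on our present backbone. The bare versions get varied spacers of 10–30 bp, no sigma recognition elements and a terminator after the array. I will multiply operators per plasmid by measured copy number, use the empty backbone as my baseline, and extend the dilution series downward. Separate plots of background, induction ratio and half-maximal dose will show which bare count behaves like our current plasmid. I expect it to be under twenty-four, and I will check its stability by digest after passaging.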